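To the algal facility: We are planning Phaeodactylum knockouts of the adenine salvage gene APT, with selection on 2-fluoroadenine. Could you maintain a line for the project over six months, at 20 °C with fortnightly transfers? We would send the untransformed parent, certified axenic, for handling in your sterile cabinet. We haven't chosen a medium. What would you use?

Reply: Contamination is the customary concern, but an axenic stock and sterile transfers address that.

Choosing a medium for a knockout project does give us pause, because what suits the parent, or looks right metabolically, may recover new mutants poorly. Freshly edited APT knockouts on 10 µM 2-fluoroadenine come through substantially better with 5 µg/ml adenine, while selection stays effective. The mechanism is unknown, and plain selection plates sacrifice colonies.

That benefit, however, belongs to mutants under selection. You are sending wild-type cells for routine culture, so the parent's own response is exactly the right guide, and that dose of adenine inhibits it. We'll use ordinary L1 medium without adenine and transfer every two weeks as requested. Keep the supplement for your selection agar.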